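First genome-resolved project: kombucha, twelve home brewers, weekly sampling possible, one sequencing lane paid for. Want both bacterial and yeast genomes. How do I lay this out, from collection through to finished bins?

I'd sequence about 48 samples, co-assemble by brewer, and bin bacteria and yeasts separately from the same assemblies. Have each brewer collect liquid on days 0, 7 and 14 of one batch, plus pellicle on day 14. Shifting abundances help separate genomes, and the pellicle is rich in Komagataeibacter. Check your lane's yield first: 100 Gb gives about 2 Gb per sample, ample for the dominant organisms. If it's much smaller, drop a time point. Spreading the lane over many more weeks can hurt binners such as CONCOCT and MetaBAT2, because coverage estimates get noisy when a genome has only 1 to 2× per sample. This doesn't hold everywhere, so before adding weeks, simulate both designs at your lane's yield and compare the bins.

Collect 50 mL of stirred liquid, including sediment, and a few square centimetres of pellicle before any flavouring is added. Record pH, temperature, recipe and starter source, since brewers often share cultures. Transport samples cold, pellet and wash the cells the same day, and freeze them, ideally at minus 80 °C. Digest pellicles with cellulase, then extract everything with a bead-beating kit such as PowerSoil Pro, because gentle lysis misses yeasts. Trial this on two brews first, and include an extraction blank and a mock community containing yeast. Order 150 bp paired reads with unique dual indexes.

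Trim with fastp, remove human reads, and assemble with metaSPAdes, or MEGAHIT if memory is tight. Map each brewer's samples back with Bowtie2, keeping each sample's coverage separate, and classify contigs with Tiara. Bin the bacterial contigs with MetaBAT2 and SemiBin2, combine with DAS Tool, and assess with CheckM2 and GTDB-Tk. Bin the eukaryotic contigs with CONCOCT or MetaBAT2, assess with BUSCO or EukCC, and identify them against reference genomes. Keep yeast bins out of DAS Tool, whose prokaryotic markers will reject them.

Aim for over 90% completeness and under 5% contamination, inspect doubtful bins in anvi'o, and dereplicate across brewers at 95% identity. Expect a handful of genomes per brew, with yeasts around 10 to 13 Mb. Related Komagataeibacter strains and triploid Brettanomyces can assemble poorly, so try single-sample assemblies if they fragment. Freeze some fresh culture in 20% glycerol too, so you can isolate anything that refuses to bin.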